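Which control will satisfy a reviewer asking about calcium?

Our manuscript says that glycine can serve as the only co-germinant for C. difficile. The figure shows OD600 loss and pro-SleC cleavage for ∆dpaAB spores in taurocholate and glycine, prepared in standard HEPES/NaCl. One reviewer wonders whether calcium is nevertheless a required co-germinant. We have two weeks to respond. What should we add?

Keep your existing condition, rename it "no added calcium," and show millimolar CaCl2 beside it. It already indicates that the signal is unnecessary. Exhaustive depletion would mislead, because germination also seems to depend on low-micromolar calcium, likely as a cofactor.

Address that in another panel. Titrate EGTA up to 50 µM to find the minimum that largely prevents germination, often around 5 µM. Show EGTA, equimolar CaCl2, both, and neither. If calcium restores some germination but does nothing alone, report support for a distinct trace requirement whose target remains unknown.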